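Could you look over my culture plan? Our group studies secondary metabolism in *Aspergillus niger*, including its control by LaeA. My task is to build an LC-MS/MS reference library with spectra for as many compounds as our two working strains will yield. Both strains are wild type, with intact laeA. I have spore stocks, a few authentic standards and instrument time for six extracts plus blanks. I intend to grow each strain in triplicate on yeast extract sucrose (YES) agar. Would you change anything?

YES causes trouble when you compare a laeA mutant with its parent to learn what the regulator controls. On that agar the mutant keeps producing asperrubrol, atromentin and JBIR86, concealing a requirement that shows on Czapek yeast autolysate agar. Both of your strains have intact laeA, however, and you are collecting spectra. There is no mutant phenotype to conceal, and abundant production is what you want. Go ahead with YES.

1. Inoculate your six plates and keep them unlit at 25 °C for seven days, alongside an uninoculated plate.
2. Cut three plugs from each plate and extract them with ethyl acetate, dichloromethane and methanol.
3. Remove the solvent, take up each residue in methanol and acquire your spectra.
4. Discard features explained by the uninoculated agar, and retain those that recur across a strain's replicates.
5. Match retention times and fragments to your standards, and label other identifications as tentative.

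Store the strain, medium and culture age with every entry. A compound missing from your library might still be made under other conditions.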